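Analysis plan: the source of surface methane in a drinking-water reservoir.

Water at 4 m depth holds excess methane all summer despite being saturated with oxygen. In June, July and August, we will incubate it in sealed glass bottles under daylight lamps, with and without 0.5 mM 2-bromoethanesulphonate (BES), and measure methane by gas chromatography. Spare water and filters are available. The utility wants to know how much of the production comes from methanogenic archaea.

We will report control minus BES rates only as the net effect of BES. This difference equals eM − S, where M is methanogenic production, e is the fraction inhibited, and S is extra production caused by BES. In lit, oxygenated water, BES can raise production many-fold without detectable methanogen activity. Equal rates therefore set no upper limit on M, even if inhibition is complete.

Attribution will rest on mcrA and methanogen 16S rRNA genes and transcripts, measured initially and finally, especially in unamended bottles. Absence at adequate detection limits will support a minor role. Expression together with a decrease under BES will support a contribution of undetermined size.

Both treatments will run in light, in darkness and in sterile-filtered water. We will sacrifice triplicates at 0, 6, 12 and 24 hours, monitor oxygen, and compare slopes with two-sided tests.

Evidence that phototrophs cause the stimulation is only correlational, so we will check whether strong light (500 µmol photons per square metre per second) mimics BES. Because stimulation varies, each month will be analysed separately, without a fixed correction.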